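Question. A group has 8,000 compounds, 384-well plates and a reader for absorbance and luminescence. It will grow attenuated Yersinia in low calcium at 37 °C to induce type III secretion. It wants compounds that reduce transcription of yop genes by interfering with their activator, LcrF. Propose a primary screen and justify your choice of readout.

Model answer. The obvious choice is a yop promoter reporter, so we should ask whether it lies downstream of the activity sought. An intervening step that runs fully on partial input can conceal a substantial loss. This affects searches for secretion inhibitors: feedback on the promoter seems to require a block of roughly 70%, and compounds achieving 30–50% can look inactive.

Here, though, the activity sought is transcription itself. An LcrF inhibitor lowers promoter output without having to trigger secretion feedback, and a compound that leaves transcription unchanged is not wanted.

The group should therefore screen with a yop promoter driving luciferase, using vehicle and an lcrF deletion as controls. It should advance reproducible decreases and follow up only those hits, with the usual tests for toxicity, luciferase inhibition and specificity for LcrF.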